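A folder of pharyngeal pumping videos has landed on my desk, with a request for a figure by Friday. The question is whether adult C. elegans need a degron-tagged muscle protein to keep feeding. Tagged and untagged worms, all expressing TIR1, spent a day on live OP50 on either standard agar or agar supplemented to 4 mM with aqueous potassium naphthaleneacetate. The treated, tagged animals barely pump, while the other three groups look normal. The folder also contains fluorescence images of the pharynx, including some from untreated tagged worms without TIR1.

A worm's food grows on the same agar that delivers its auxin, so a plate additive can alter feeding behavior by altering the lawn. That is a concern with high doses of IAA or free-acid NAA added in ethanol, both of which can support less bacterial growth than K-NAA in water. These plates were made with aqueous K-NAA already. There is no free-acid stock to replace and no ethanol to match, so standard agar is the proper reference and I can do the ordinary analysis.

First, I will hide the group labels and count pumps over the same interval in every video, slowing playback as needed. Pumps per minute equals the count multiplied by 60 and divided by the seconds observed.

Next, I will restore the labels and plot each animal, keeping track of experimental day. For each strain I will subtract the untreated mean from the treated mean. The difference between those two changes, with its confidence interval, estimates the effect that depends on the tag.

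Then I will quantify protein loss. I will draw regions around the pharyngeal muscle, subtract background, and divide by the average for untreated tagged animals. Whole-worm regions would pick up intestinal autofluorescence and exaggerate what is left.

After that, I will compare the untreated tagged images with and without TIR1. This tells me whether the baseline was already reduced before any auxin arrived, which belongs in the legend.

Finally, I will place the pumping and fluorescence panels together and specify 4 mM K-NAA in water. Had pumping hardly changed, I would have requested an IAA run with its own solvent control before calling the protein dispensable, because phenotypes sometimes depend on the auxin. A near halt confined to treated, tagged worms needs no such delay. If the counts and images bear it out, I will report that adults need this protein for normal pumping.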